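When can part of a sample stand for the whole? Chemists remove fat from tissue extracts by shaking them with hexane and watery methanol, then discarding the hexane. Some of the lipids called ceramides go with it, and the share rises with the methanol's water content.

Microbiologists measure bacterial films by the stain that ethanol draws out of them. Treated films may retain more stain than controls, possibly because their cells attach more densely, which masks a real increase. In both cases the measured share varies with conditions, so it cannot represent the total.

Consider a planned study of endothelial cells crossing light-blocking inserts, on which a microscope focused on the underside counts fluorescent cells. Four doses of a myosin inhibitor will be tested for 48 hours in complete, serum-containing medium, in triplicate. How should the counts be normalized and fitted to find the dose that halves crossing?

The microscope samples one surface, and the drug may alter how well cells stay on it. The underside corresponds to the methanol or ethanol extract, and the well below to the hexane or the stained vessel. If detachment grows with dose, the curve will exaggerate inhibition. Dividing by the control cannot correct a loss that differs between doses.

Carcinoma cells are known to fall into the well after crossing, so test for this in the endothelial cells before fitting anything. At every dose, including zero, count the floor and the viable cells in the lower medium. Convert fields to whole-surface totals, since adding raw counts from a 6.5 mm membrane and a 24-well floor underweights the floor about sixfold. Check viability, normalize the combined total to the control's combined total, and fit that curve.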